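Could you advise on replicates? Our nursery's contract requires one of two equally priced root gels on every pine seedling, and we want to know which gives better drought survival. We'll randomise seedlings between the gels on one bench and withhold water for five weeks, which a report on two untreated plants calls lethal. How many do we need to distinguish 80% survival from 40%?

That lethality figure is thin, and a wrong reference value distorts whatever is estimated from it. In molecular modelling, wrongly preset atom energies warp the fitted interactions, probably by leaving binding too shallow. In a survival trial, assuming that all untreated plants die credits natural survivors to the treatment.

Some of your pines may well survive without gel. But you must use a gel regardless, and untreated survival cancels when you subtract one gel's benefit from the other's. It cannot change the winner.

Use the standard calculation, 16p(1 − p)/d² + 2/d, with mean survival p = 0.6 and difference d = 0.4. Put 29 seedlings on each gel and compare them directly.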